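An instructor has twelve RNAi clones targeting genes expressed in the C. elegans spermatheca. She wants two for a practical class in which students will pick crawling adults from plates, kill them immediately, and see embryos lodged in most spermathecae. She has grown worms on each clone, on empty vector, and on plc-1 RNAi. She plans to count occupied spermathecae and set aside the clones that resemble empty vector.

Question 1. When would a normal count be a poor reason to set a clone aside, and does that apply here?

Answer. It would be a poor reason if she wanted to find every gene involved in contractility. A knockdown can look normal in freely moving worms yet fail most transits once they are immobilized, possibly because body movement helps push embryos out. That explanation is untested, but excluding a gene from such a search calls for movies. Her students, however, will examine worms killed straight from the plate. She needs strong trapping under exactly the conditions that the count samples. A defect appearing only during immobilization would be useless to the class, so her plan is sound.

Question 2. How should she carry out the selection?

Answer. She should take young adults of matched age from every treatment, kill and mount them as the students will, and score each visible spermatheca as occupied or empty. Occupancy is the number occupied divided by the number scored. She should check the controls first. Empty vector should leave most spermathecae empty, while plc-1 RNAi should fill nearly all of them. If plc-1 does not, she should correct the feeding conditions and repeat. She can then rank the clones, confirm the leaders on fresh plates, and choose the two that most reliably fill a majority of spermathecae. The others can be set aside without filming.

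Question 3. What can she tell the class about the results?

Answer. She can say that the chosen knockdowns make embryos accumulate in the spermathecae of freely moving worms. The count does not distinguish permanent trapping from slow but successful passage, although either gives the appearance she needs. Clones resembling empty vector caused no strong trapping under her feeding conditions, which is all she needed to know about them.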